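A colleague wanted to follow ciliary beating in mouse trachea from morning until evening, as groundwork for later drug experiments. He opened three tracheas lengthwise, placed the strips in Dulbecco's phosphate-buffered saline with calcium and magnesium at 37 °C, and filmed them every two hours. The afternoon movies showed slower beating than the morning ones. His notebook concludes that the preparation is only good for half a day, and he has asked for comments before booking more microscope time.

Give the tissue glucose. Repeat the run at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, using this from dissection onward. Your solution supplies no sugar, and its calcium, magnesium and phosphate do not prevent slowing. Beating can last twelve hours without those three additions. Expect frequency to rise by roughly a third, so judge future drugs against untreated strips from the same mouse at the same hour. This recipe has had little testing, so confirm flow, viability and pH over a whole day first.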